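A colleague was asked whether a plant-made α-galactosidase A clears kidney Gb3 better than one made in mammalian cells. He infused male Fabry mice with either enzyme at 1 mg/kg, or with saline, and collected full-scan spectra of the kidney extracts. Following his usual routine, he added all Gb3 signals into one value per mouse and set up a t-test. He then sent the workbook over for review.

The spectra are usable, but the endpoint should change. His sum includes mono- and di-hydroxylated Gb3, which stay essentially at saline levels under enzyme treatment. Even an excellent preparation will leave about half the total, so a real advantage could look trivial.

He should re-extract the peaks, classify them by zero, one or two extra hydroxyls, and sum each class per mouse after normalizing to internal standard and protein. The enzymes should be compared on non-hydroxylated Gb3, as a geometric mean ratio with confidence limits. Both hydroxylated classes need their own columns, expressed against saline.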